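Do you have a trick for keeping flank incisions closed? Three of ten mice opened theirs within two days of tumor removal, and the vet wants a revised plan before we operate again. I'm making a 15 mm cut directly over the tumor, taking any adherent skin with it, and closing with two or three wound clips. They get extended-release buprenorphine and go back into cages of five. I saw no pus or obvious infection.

The main trick is to take tension off the closure. Two or three clips is sparse for 15 mm, particularly with skin missing. I'd propose these changes, in order of importance.

1. Preserve skin. Cut beside the tumor, along the direction that closes most easily, and remove only what is truly attached. Bluntly undermine about 5 mm so the edges meet without pulling, and resect at a smaller tumor size if they won't.

2. Close more securely. Use four or five 7 mm clips, 3 to 4 mm apart, with dry, everted edges. Where you've removed skin, first place two or three buried 5-0 or 6-0 absorbable sutures. Flex the hind leg to check for pulling before waking the mouse.

3. Limit chewing. Ask about adding meloxicam at 5 mg/kg daily for two or three days, and house in familiar pairs, separating any that interfere with wounds.

Check the failed wounds if you can. Clips torn through one edge suggest tension, while missing clips and ragged edges suggest chewing.

Include twice-daily checks for three days, clip removal at 10 to 14 days, and agreed criteria for reclosure or euthanasia. Offer to try the plan on three or four mice first, with interrupted 5-0 nylon over the buried layer as your fallback.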